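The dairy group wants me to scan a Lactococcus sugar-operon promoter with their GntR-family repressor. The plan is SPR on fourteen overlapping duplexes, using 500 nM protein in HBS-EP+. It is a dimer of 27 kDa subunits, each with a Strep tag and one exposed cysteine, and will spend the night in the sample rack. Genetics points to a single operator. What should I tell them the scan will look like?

Before promising one neat peak, I should ask whether the particle I am weighing will stay the same all night. Molecules with a free reactive group can gradually connect, and on a mass sensor the enlarged particles can give big responses wherever they happen to stick.

I have an exposed thiol, hours in air and a buffer with no reductant. Among MarR repressors, one cysteine per monomer can be enough for the oxidized protein to bind strongly to every tile, probably as disulfide-linked multimers, with the operator visible only after reduction. The evidence is narrow, and I can't assume a GntR protein follows suit. If it does, I would see a high, flat profile and might wrongly tell the group that their genetics had missed extensive binding.

I will tell them that the plan as written could give either pattern, and change it. The first scan will use pre-reduced protein, with fresh 1 mM DTT in the running buffer and every dilution, and an unrelated duplex as a control. A single operator should then show on one or two neighbouring tiles. A matching scan of untreated protein without DTT will test whether oxidation broadens the pattern. Only if binding is uniform in both will I turn to less protein, more salt or competitor.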